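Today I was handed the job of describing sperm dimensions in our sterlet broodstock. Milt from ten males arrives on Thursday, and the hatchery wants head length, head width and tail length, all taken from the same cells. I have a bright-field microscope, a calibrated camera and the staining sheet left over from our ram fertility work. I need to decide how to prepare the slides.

I should start with Spermac: fix for 5 minutes, dry at 37 °C for 15, then give A, B and C 1 minute each, rinsing with tap water after each. In Russian sturgeon, Diff-Quik swells even fixed heads, plain eosin swells them too, and shorter exposure sacrifices visibility. Uniform processing would just repeat that error. Spermac shows both head and tail at close to electron microscopy dimensions. That evidence is narrow and may not transfer to sterlet, so I will compare stained heads with unstained ones and confirm visible tail tips before measuring.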